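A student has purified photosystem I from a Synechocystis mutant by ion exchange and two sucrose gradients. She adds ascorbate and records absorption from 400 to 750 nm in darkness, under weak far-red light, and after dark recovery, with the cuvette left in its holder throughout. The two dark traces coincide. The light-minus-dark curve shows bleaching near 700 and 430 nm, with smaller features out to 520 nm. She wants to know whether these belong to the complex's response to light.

Absorbances add, so a spectrum of purified photosystem I includes any loose carotenoid that travelled with it. Write A = C + L, where C comes from the complex and L from loose pigment. Subtracting two measurements gives

ΔA = (C₂ − C₁) + (L₂ − L₁).

The second term matters when the measurements come from separate preparations, such as mutant and wild type. These can retain unequal amounts of carotenoid, producing a false signal at 350–520 nm. One then runs both through another gentle gradient to see which features persist.

Here, both measurements come from the contents of one cuvette. The amount of loose carotenoid is identical, and it does not absorb the far-red light. The matching dark traces also show no lasting bleaching or drift. Thus L₂ = L₁, leaving

ΔA = C(light) − C(dark).

The student should average the dark traces and subtract them directly from the illuminated trace, with no rescaling or further purification. Features above the noise belong to the light response, and the bleaching near 700 and 430 nm is characteristic of P700 oxidation.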